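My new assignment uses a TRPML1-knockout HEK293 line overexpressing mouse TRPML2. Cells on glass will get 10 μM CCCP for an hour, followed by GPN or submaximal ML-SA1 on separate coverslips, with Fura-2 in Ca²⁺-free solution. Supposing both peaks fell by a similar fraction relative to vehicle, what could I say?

I'd be reading a store through a channel after stressing the cell. That gets treacherous if the stress also makes the channel readier to open, since easier release can disguise a smaller supply. With TRPML1, even overexpressed, sustained oxidant activation lowers the GPN response but lifts the ML-SA1 peak, probably because gating outweighs partial drainage.

That requires an oxidant-sensitive channel, though. TRPML2 is insensitive to oxidants, and this line has no TRPML1 to contribute. I have no reason to look for oxidant sensitization hidden beneath the fall.

The ordinary reading stands, then. Two smaller peaks would suggest less releasable Ca²⁺, with the agonist response following the store, although they wouldn't tell me why it had shrunk. I'll subtract baselines, express each peak relative to its vehicle control, and report it that way with no added gating controls.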